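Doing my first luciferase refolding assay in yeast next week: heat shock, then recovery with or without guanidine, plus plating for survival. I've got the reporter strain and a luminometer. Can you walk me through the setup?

Heat one culture, then split it for recovery so both arms start with identical damage. I'm assuming a heat-labile firefly reporter.

1. Grow three independent cultures at 30°C to an OD600 of about 0.5, maintaining selection. Include hsp104Δ if available.
2. Incubate at 37°C for 30 minutes to induce Hsp104, then read luminescence as your 100% value.
3. Set aside survival aliquots, which must stay free of cycloheximide.
4. Heat at 44°C in a water bath for about 20 minutes, adding cycloheximide to 10 µg/mL halfway through to block new luciferase synthesis.
5. Cool briefly, split into tubes with and without 3 to 5 mM guanidine, and recover at 30°C with shaking.
6. Read at 0, 30, 60, 90 and 120 minutes. Mix 100 µL of cells with 50 µL of 1 mM D-luciferin in a white plate, keeping the delay constant.
7. For survival, heat the reserved aliquots at 50°C for 0, 10 and 20 minutes, since 44°C kills few cells. Recover with or without guanidine, plate tenfold dilutions on YPD and count after two to three days. Plate a 44°C sample too, to check viability under refolding conditions.

Expect substantial recovery without drug and much less with guanidine or hsp104Δ. Pilot the shock first, aiming for 5 to 10% residual signal. Shorten it if wild type cannot recover, and lengthen it if hsp104Δ recovers well.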